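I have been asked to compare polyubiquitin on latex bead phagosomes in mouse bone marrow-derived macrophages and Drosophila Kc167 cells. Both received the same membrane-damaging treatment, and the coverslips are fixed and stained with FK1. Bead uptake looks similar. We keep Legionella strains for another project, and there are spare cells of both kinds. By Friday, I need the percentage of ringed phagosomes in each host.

FK1 also stains cytosol, which could hide rings, so I must establish detection first. I'll start intact, testing wild-type Legionella against translocation-defective dotA in both hosts. Wild-type vacuoles usually score roughly 55–80% in intact marrow macrophages and U937 cells. Labs disagree about U937 masking, Kc167 masking is unconfirmed, and beads are untested, so my controls must decide. If they separate, I'll count intact cells. If bright cytosol obscures the positive control, I'll gently break fresh cells of both types, spin the postnuclear supernatants onto coverslips, then fix and stain.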